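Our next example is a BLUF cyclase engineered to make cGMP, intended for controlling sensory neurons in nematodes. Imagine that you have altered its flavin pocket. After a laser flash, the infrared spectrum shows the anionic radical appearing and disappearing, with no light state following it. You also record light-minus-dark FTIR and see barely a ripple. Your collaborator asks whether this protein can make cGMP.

You cannot tell yet. It might even match its parent's efficiency. A flash can miss inefficient switching that accumulates under steady light, and subtraction erases protein already active in darkness. The second spectrum therefore cannot confirm that the enzyme is dead.

Leave the lamp on and look for a small red shift in the flavin's visible absorption. That clue rests on limited evidence, so always measure cGMP formation too, across GTP concentrations, in continuous light and darkness. Compare kcat, KM and absolute dark rates with the parent's, and then answer your collaborator.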